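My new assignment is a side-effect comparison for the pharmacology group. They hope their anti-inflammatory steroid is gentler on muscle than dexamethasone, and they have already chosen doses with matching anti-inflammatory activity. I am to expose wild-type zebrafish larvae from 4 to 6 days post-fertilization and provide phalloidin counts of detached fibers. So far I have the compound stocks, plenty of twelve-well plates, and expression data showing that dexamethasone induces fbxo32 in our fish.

Above all, I must let the larvae swim, fully awake, at 39 °C for an hour between treatment and fixation. Even dexamethasone can leave the staining looking normal otherwise, possibly because idle larvae barely load their weakened muscle. I could end up calling the new compound gentle with an assay that makes everything look gentle.

First comes a pilot with vehicle and 120 µM dexamethasone, since the evidence for these settings is slim. I want a little tearing with the drug and next to none without it. If fish die or both groups are badly torn, I'll cut the time. If neither tears, I'll verify fbxo32 and trim63a induction in unheated siblings before making the challenge stronger.

Next I'll run vehicle, dexamethasone and the candidate, each heated and unheated, with 20 or more larvae per condition spread over three independent experiments. All will be reared at 28.5 °C, because warming ahead of the drug can protect fibers. On day 6, the heated sets get their hour in matched volumes, with the temperature read in a well, while the rest stay put. I'll film them too, as a compound that makes fish lethargic could spare their fibers for the wrong reason.

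Once the hour is over, I'll tally deaths and give 0.2 mg/mL tricaine. Giving it sooner would stop the swimming I need. The larvae then go directly into 4% paraformaldehyde for at least 18 hours at 4 °C.

After staining, I'll score blind, looking for curled stumps and gaps at somite boundaries. I'll compare the numbers of fish with zero, one to six, and at least seven detached fibers by chi-square, switching to an exact test if categories are thinly filled.

Heat also acts directly on proteins, so I can tell the group only how readily fibers detach under this challenge after each steroid.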